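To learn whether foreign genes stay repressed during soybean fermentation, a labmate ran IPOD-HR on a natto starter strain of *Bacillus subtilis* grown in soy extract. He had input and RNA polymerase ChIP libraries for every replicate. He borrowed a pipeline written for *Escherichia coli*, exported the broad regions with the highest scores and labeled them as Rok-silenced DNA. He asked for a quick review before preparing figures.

The silencer here is Rok, whose domains score negative in *B. subtilis* because they are underrepresented at the interphase. His pipeline cannot find them at any enrichment cutoff. *Vibrio cholerae* offers a parallel: AT-rich foreign DNA overlapping H-NS is often depleted, while enriched domains lean toward higher GC and metabolism. He should call domains again on sign-reversed scores with new thresholds and report both classes. Each trough must be transcriptionally quiet and already present in IPOD versus input, since subtracting polymerase can manufacture dips. Known Rok targets will confirm the sign under his conditions.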